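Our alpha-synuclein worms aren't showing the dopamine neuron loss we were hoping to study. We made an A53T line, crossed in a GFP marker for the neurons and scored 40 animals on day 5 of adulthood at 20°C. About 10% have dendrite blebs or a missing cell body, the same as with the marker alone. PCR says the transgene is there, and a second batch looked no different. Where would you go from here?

I'd score older animals first, since day 5 can be too early for a modestly expressing line. Try days 7, 10 and 14 alongside the marker alone, scoring the four CEP and two ADE neurons blind in three batches of about 30. Transfer adults away from progeny rather than adding FUdR.

Meanwhile, check expression, because PCR only shows that the DNA is present. Sequence the promoter and coding region, and immunostain for alpha-synuclein, as a western can miss protein from just eight neurons.

If expression is weak, or aged animals still match controls, make multicopy dat-1 promoter lines or request the Caldwell lab's UA44, which expresses wild-type alpha-synuclein and makes a good positive control. A mild 6-OHDA challenge is another option if increased vulnerability would answer your question.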